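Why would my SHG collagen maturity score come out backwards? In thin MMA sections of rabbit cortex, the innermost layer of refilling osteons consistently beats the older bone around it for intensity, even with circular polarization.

Most likely the images are right and the score's assumption is wrong. The innermost layer of a refilling osteon is osteoid, and in thin undecalcified sections its deep part can outshine mature bone despite having far fewer fibrils. Its collagen molecules appear to be ordered already, which is enough for SHG, so intensity doesn't measure maturity or fibril content.

There are three explanations worth separating:

1. You're comparing unmineralized with mineralized matrix. After SHG, map mineral on the same section by backscattered electron imaging, since adjacent sections differ too much for so narrow a band. Register on lacunae, as osteoid at the canal edge can be invisible in backscatter. If the bright band has little or no mineral, score it separately as osteoid. Mineral may dim the bone's signal, though that is unproven. You can check by reimaging after decalcification.
2. The fibrils lie at different tilts. Circular polarization evens out direction within the section plane, but fibrils pointing along the beam remain dim. Compare transverse and longitudinal sections, and if the ranking changes, compare only similarly oriented lamellae.
3. Fluorescence is leaking through, particularly if the rabbits received calcein or tetracycline. Shift the laser about 40 nm while keeping the same narrow filter. Anything remaining isn't SHG and calls for better filtering.

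I'd start with the mineral map, since it tests the likeliest cause. Then report your score as relative SHG intensity rather than simply inverting it. For tissue age, use fluorochrome labels if present, or mineral density from backscattered electron imaging. For collagen maturity itself, the FTIR 1660/1690 ratio is the usual, if indirect, index and works on MMA sections about 2 to 4 µm thick.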